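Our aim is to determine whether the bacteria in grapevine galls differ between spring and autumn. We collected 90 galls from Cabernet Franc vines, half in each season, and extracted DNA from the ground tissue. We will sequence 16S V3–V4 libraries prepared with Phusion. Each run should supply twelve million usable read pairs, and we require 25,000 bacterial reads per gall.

Order the reverse primer with a 3′-terminal mismatch to grapevine chloroplast and a phosphorothioate bond between its last two bases. Ordinary primers would spend most of the run on chloroplast. The mismatch can prevent nearly all of that without blockers, but Phusion is expected to cut it off unless it is protected. Non-proofreading Taq is the alternative.

Confirm the design by alignment to both host organelles, and screen bacterial references with no mismatches allowed in the final five positions. Change approach if Cyanobacteria, Chloroflexi, Planctomycetes or Synergistetes are important to the seasonal question.

Findings differ from lab to lab, so pilot two extracts per season with conventional and redesigned primers. Tally bacterial, chloroplast and mitochondrial reads, using host references. Persistent chloroplast halts the work until the mismatch, bond and enzyme have been rechecked.

Only a successful pilot justifies a working expectation of 30–90% bacterial reads, with mitochondria accounting for most others. Capacity equals usable pairs times bacterial fraction, divided by the product of depth and pooling margin. At 0.3 and a margin of 1.5, this is 12,000,000 × 0.3 / (25,000 × 1.5) = 96 libraries. Recalculate with the lowest pilot fraction before pooling.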